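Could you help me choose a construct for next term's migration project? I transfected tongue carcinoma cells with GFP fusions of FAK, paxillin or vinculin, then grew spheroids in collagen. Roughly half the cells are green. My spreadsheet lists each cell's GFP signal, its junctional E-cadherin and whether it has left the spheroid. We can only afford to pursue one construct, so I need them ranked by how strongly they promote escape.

Your ranking first needs a baseline from separate spheroids transfected with GFP alone. The nongreen cells in your spreadsheet share junctions and medium with expressing cells. If a construct mainly drives those neighbors out, a green versus nongreen comparison will call it an inhibitor, and you could discard your best candidate.

1. Run all three constructs alongside GFP alone, matching spheroid size, transfection efficiency and imaging settings.
2. Divide detached cells by counted cells for the whole population, the green cells and the nongreen cells.
3. From each fraction, subtract the corresponding GFP-only fraction, separately for each independent transfection.
4. Rank by the mean whole-population difference, with its uncertainty. Then use the other two differences to see which cells respond.
5. Compare E-cadherin against the same controls, keeping interior, edge and detached cells apart.

If nongreen cells carry the winner's effect, they may simply have lost the plasmid. Before building a project on neighbor signaling, mix labeled, never-transfected cells with winner or control transfectants and compare how often the labeled cells escape.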